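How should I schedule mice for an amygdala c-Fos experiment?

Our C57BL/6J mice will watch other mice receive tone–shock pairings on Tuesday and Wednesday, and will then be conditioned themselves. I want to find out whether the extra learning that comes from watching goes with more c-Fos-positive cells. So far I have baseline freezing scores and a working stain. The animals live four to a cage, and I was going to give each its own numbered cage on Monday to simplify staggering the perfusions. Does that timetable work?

Change Monday's move. Isolating C57BL/6J observers from just 24 hours before observation can weaken their later fear acquisition, shrinking the very boost you want to relate to c-Fos. Mark their tails and move each group intact into a clean cage. Return them to those cagemates after Tuesday's session. Separate them only for procedures, including about 15 minutes alone between Wednesday's observation and conditioning. Stagger perfusions by staggering start times, keeping waiting mice outside the room. The housing evidence is limited, so pilot grouped and isolated mice, with and without observation, if you need the effect's size.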